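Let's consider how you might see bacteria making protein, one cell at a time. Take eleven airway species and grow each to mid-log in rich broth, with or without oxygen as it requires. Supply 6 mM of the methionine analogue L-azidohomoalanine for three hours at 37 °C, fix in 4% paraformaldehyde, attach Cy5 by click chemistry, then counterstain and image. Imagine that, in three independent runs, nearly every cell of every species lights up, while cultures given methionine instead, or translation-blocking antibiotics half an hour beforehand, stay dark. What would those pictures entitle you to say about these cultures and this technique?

We can start with what has to happen for a cell to glow. It must take up the analogue, load it onto methionine tRNA and build it into protein, leaving an azide for Cy5 to react with. The methionine cultures stay dark, so dye sticking and autofluorescence cannot explain the signal. The antibiotic-treated cultures receive the analogue and also stay dark, so free analogue retained inside cells cannot explain it either. Together, those controls tie the fluorescence to translation.

Now we might worry that three hours with 6 mM of an unnatural amino acid damages proteins and slows some species. That could happen, and it would matter if we were converting brightness into undisturbed synthesis rates. Here, though, we are asking whether cells make detectable protein. Toxicity would have to stop translation before enough label accumulated, which would leave dark cells, and we see hardly any. Nor could it make a cell that never translated produce an antibiotic-sensitive signal.

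Could competition from methionine in the broth, or poor uptake, hide some species? Again, the pictures answer us, since all eleven cleared the detection threshold. Such differences may affect relative brightness, but they have not prevented detection.

We can therefore say that nearly every cell in these mid-log cultures made protein at some point during the three-hour exposure, or inherited it from a parent that did. The technique reproducibly detects translation at single-cell resolution in all eleven species, under the aerobic or anaerobic conditions used. That makes it a sound candidate for airway samples, although these pictures do not establish equal rates among species, unaffected growth, or its sensitivity for slow-growing cells in the airway.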